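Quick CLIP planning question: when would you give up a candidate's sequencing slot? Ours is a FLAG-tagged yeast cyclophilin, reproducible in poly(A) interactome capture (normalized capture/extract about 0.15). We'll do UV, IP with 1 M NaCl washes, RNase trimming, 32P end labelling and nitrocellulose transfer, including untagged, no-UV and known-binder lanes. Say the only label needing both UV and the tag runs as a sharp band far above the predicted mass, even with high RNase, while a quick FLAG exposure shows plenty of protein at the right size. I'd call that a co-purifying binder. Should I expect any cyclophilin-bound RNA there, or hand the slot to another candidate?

A band that needs both UV and the tag could come from a larger RNA-binding partner, since some complexes survive 1 M NaCl. The controls exclude ordinary bead background and UV-independent phosphorylation, while a sharp band at high RNase argues against long RNA tails causing the shift. But the same band would appear if the RNA were attached to cyclophilin in a larger covalent species, such as a modified form or a UV-linked oligomer or partner complex. Your lanes do not separate these explanations.

The quick FLAG exposure seems to favour a separate protein, but it only shows where most of the cyclophilin runs. UV usually crosslinks a very small fraction of a protein to RNA, and 32P detects amounts that a short western exposure would miss. Plenty of FLAG at the predicted mass is therefore compatible with a trace in the upper band carrying all the label. The capture ratio cannot settle this either, because it does not say which form of the protein was recovered.

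An empty monomer position could mean no binding, poor crosslinking or failed labelling. A good known-binder lane would exclude general technical failure, and a monomer that crosslinks too poorly to see is a weak sequencing prospect anyway. The slot therefore depends on whether the upper band contains cyclophilin. A co-purifying binder is plausible, but cyclophilin-bound RNA remains a real possibility.

Before giving up the slot, heat the labelled eluate in SDS with reducing agent, dilute it to antibody-compatible conditions and repeat the FLAG IP, judging recovery by the monomer. If the monomer returns and the radioactive band does not, hand the slot on. If the band returns too, keep the slot and sequence from that region, describing the reads as RNA from a cyclophilin-containing complex, since a covalently attached partner could still be making the contact.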